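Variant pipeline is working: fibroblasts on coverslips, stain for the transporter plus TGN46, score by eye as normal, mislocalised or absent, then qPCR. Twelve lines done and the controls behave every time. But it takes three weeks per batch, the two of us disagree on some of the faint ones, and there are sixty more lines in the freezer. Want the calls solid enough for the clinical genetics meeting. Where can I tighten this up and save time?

Add a western blot before calling anything absent, because a transporter dispersed through the ER or vesicles can look faint at normal abundance.

1. Collect lysate and RNA whenever you seed cells. Blot with total protein normalisation, heating only to 37 °C to limit aggregation.
2. Stain in 96-well imaging plates, about twenty lines per batch in triplicate, with controls on every plate. Stagger thaws so batches overlap.
3. Use CellProfiler to measure the fraction of signal within the TGN46 mask in 100 cells per line. Fix thresholds from controls, allowing an indeterminate category.
4. Reserve qPCR for lines with low protein.

Start by blotting the disputed lines and rescoring all twelve blind. Confirm abnormal calls in a second culture, and tell the meeting that normal localisation doesn't prove normal transport.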